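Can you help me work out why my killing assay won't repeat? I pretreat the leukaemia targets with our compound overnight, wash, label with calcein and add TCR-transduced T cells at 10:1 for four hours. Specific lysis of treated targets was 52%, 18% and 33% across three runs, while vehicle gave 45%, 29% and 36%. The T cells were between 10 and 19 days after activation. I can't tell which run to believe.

I wouldn't believe any one run yet. Treated minus vehicle is +7, -11 and -3 percentage points, which is compatible with no effect plus assay noise.

T-cell age is the likeliest reason that overall killing moves, since potency can change considerably between days 10 and 19. Freeze one large batch at about day 10 to 12, then thaw a vial for each run and rest it overnight in a fixed IL-2 concentration. Set your ratio by live, transduced TCR-positive cells, because that fraction can drift too.

Age explains the reversing treatment effect less well. For that, look first at the targets, as overnight treatment can alter viability, calcein loading and leakage. Check the raw spontaneous and maximum release values from your three runs. If they differ between treated and vehicle cells, or spontaneous release exceeds about 30% of maximum, the calculated lysis is suspect. Each condition needs its own spontaneous and detergent controls. Use log-phase targets above 90% viability, lowering the dose if necessary, and recount after the final wash, since unequal cell numbers change the real ratio.

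Next time, plate 10,000 targets per well at 20:1, 10:1, 5:1 and 2.5:1 in quadruplicate, with treated and vehicle cells on the same plate and untransduced T cells as a specificity control. Use a fresh compound aliquot and avoid the edge wells. Do this three times and compare the curves as pairs within each run. A real effect should shift the curve in the same direction each time, even if absolute lysis varies.

If calcein remains leaky, switch to flow cytometry with CellTrace-labelled targets, a viability dye and counting beads, normalising each condition to its own targets-only wells. If the controls are tight and the curves still overlap, the compound probably doesn't change susceptibility at that dose.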